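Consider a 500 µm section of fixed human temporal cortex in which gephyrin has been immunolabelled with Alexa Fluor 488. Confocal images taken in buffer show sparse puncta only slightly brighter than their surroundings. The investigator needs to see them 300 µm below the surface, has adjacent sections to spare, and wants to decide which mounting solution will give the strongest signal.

Use a medium low in iohexol, such as OPTIClear, and make up the refractive index with other solutes. The reason follows from a simple model.

At depth z, recorded intensity is I(z) = B + F × Q × T(z). Here B is background, F is the unattenuated signal in buffer, Q is relative dye brightness in the medium, and T is the fraction surviving optical losses.

Index matching raises T. However, iohexol lowers Q for xanthenes, including Alexa Fluor 488, in a concentration-dependent way. RIMS, at 80-88% iohexol, therefore improves one factor at the expense of another.

OPTIClear keeps T high with a smaller penalty in Q by using 32% iohexol alongside 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7-8). Equilibrate in at least three tissue volumes for six hours at 37 °C.

Near the surface T approaches one, so for the same puncta at fixed settings, Q ≈ (I − B) in medium / (I − B) in buffer. Expect a value below one even here. Since the advantage for sparse puncta is inferred, measure Q for each candidate and choose the brightest that resolves them at 300 µm.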